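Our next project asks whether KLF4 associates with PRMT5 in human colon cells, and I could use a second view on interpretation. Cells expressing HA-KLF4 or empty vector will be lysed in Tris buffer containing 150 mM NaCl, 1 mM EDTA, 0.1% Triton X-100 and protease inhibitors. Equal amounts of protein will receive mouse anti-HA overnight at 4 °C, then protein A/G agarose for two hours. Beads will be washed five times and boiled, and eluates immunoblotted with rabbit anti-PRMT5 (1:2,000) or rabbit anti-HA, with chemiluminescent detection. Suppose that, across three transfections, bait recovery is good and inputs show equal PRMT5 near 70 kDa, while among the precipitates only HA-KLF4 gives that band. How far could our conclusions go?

Standard co-immunoprecipitation works best on soluble proteins that stay folded in mild buffer and are held together by protein contacts. KLF4 is a chromatin-binding zinc-finger protein, so those assumptions deserve a look. Your gentle lysis may leave tightly bound KLF4 in the pellet, but that would mainly cost you signal. With good bait recovery and a positive result, it only means that you are describing the extractable pool.

The method also assumes that EDTA is harmless, whereas an overnight exposure to 1 mM could remove some zinc from KLF4's fingers. To explain your result, though, the altered fingers would have to create PRMT5 binding that survives five washes. That is possible, but zinc loss more readily removes finger-dependent interactions, and nothing here points to a newly created one. A repeat without EDTA would be an easy check.

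KLF4 could also carry nucleic acid that bridges it to PRMT5. Without sonication, most chromatin should pellet on clarification, so I would not expect this to dominate, although Benzonase treatment in magnesium-containing, EDTA-free buffer would test it. Meanwhile, your controls support the band itself. Equal inputs and a clean empty-vector precipitate argue against PRMT5 binding the antibody or beads, and the mouse heavy chain runs near 50 kDa and is present in both lanes.

You could reasonably conclude that endogenous PRMT5 specifically and reproducibly co-precipitates with HA-KLF4 from these colon cells, supporting an association between them. The result would not establish direct binding, association at native KLF4 levels or methylation of KLF4. I would next try reciprocal co-immunoprecipitation of the endogenous proteins, then use purified proteins if you want to claim direct contact. Those experiments would extend a conclusion that your present design already supports.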